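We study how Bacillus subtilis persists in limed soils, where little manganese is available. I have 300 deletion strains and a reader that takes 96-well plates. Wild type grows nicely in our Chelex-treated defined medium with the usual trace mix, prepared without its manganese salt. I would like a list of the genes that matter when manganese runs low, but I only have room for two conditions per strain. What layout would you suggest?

Use your two conditions for a stripped medium with and without 1 µM manganese. Stripped means that iron and zinc stay out too, with 1 mM MgCl₂ and 100 µM CaCl₂ restored after Chelex. Your trace mix could cost you hits, because even 1 µM iron can make a manganese-sensitive strain look healthy. Iron may substitute in some enzymes, although that explanation is untested and the masking may not extend to Bacillus.

Check first with wild type and, if available, a known sensitive mutant. Wild type alone cannot expose masking.

Then raise the collection overnight in stripped medium and inoculate both conditions at 1:100. While cultures are still growing, subtract blanks and compute R = mutant OD / wild-type OD. Pick strains with R below one that manganese moves toward one.

Only these need the larger layout: no addition, manganese, iron and zinc individually at 1 µM, and the three combined. Rescue by iron does not disqualify a strain. Finally, attribute each defect to manganese independently, by showing that calprotectin produces it while a variant unable to bind manganese does not.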